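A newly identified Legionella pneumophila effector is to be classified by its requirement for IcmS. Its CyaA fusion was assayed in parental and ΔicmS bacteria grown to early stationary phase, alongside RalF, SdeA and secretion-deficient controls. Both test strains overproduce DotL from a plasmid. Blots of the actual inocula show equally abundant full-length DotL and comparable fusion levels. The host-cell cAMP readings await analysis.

All infections will enter the standard analysis. Stationary cultures are ordinarily a poor choice for this comparison, since ClpAP removes DotL from ΔicmS cells at that stage and the resulting secretion defect can pass for adaptor dependence. The usual remedy is to induce early and harvest before exponential growth ends. These strains, however, overproduce DotL, and the mutant had as much as its parent in the very samples used for infection. There is no DotL shortage to avoid, and an earlier harvest is unnecessary.

For every fusion, the endpoint will be (ΔicmS cAMP − background) / (parental cAMP − background), with background taken from the secretion-deficient wells. Ratios will be computed separately for each biological replicate and presented with their spread.

Routine acceptance criteria will apply, with RalF close to one and SdeA well below it. If those are met, a consistently low ratio will classify the new effector as IcmS-dependent, while a ratio resembling that of RalF will classify it as independent under these conditions.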